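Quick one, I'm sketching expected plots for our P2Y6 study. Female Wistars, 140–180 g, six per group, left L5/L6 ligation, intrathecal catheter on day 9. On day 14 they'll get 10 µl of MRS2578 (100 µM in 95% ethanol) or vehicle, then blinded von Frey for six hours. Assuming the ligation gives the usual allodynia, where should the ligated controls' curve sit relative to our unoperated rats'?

Ligation alone would put left-paw thresholds at roughly 2–4 g, against about 12–15 g in unoperated rats. Drawing the controls as a flat, low line assumes that the injection leaves the withdrawal pathway intact. The standard 10 µl intrathecal bolus was established with saline and similarly mild aqueous vehicles, for which that is true. The volume and a well-placed catheter should have little effect compared with a gap of about 10 g.

Your vehicle, however, is 95% ethanol, essentially what is injected intrathecally to destroy nerve roots for intractable pain. A rat this size has only a few hundred microlitres of cerebrospinal fluid, with perhaps a few tens around the catheter tip. Mixing 10 µl into 20–50 µl still gives roughly 15–30% ethanol, and the nearest roots meet it almost undiluted. That is ample to block conduction and probably to damage roots and superficial cord, including the L4 input that carries much of the remaining paw sensation. Ventral root involvement could also weaken withdrawal, and von Frey testing would score either numbness or weakness as relief. Matching the vehicle doesn't rescue the comparison, because both groups could be near the cutoff with injured pathways.

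As written, I would expect the ligated controls to start well below the unoperated rats, then rise soon after injection towards or above them, possibly to the cutoff. The rise will vary with catheter position, but may well last all six hours and come with hindlimb weakness, obscuring any MRS2578 effect.

Check first whether 95% ethanol was meant to describe the stock. Otherwise, reformulate, for example by diluting a 10 mM DMSO stock to 100 µM in saline or artificial cerebrospinal fluid, giving 1% DMSO. Confirm that the compound stays dissolved and that vehicle alone leaves thresholds and gait unchanged. You can then sketch the controls flat at roughly 2–4 g, well below the unoperated line.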